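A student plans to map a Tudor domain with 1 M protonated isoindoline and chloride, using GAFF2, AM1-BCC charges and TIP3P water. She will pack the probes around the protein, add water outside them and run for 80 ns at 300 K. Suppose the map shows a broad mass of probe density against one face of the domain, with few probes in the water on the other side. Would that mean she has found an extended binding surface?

**1. Would the map establish a binding surface?**

No. Under these conditions, protonated isoindoline started as a layer fails to mix evenly, despite its charge. She cannot assume that both faces were exposed to 1 M probe. The rings probably π-stack, although the layer may just be slow to disperse.

**2. How can she tell what the probes are doing?**

She should scatter them randomly at 1 M, with chloride, in a small protein-free water box and simulate for about 20 ns. She should then examine ring-centre radial distribution functions, cluster sizes and angles between rings. Lasting parallel clusters support stacking, while disordered ones suggest other association.

**3. What should she run next?**

If the probes stay mixed, she should try a dispersed start with the protein. If either kind of cluster persists, she should first try an uncharged ring-centre dummy atom that interacts only with other dummies (Lennard-Jones Rmin = 12 Å, ε = 0.0001 kcal/mol). Repeating the box with only that change will show whether it works. She should interpret the surface once the bulk is even with the protein present.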